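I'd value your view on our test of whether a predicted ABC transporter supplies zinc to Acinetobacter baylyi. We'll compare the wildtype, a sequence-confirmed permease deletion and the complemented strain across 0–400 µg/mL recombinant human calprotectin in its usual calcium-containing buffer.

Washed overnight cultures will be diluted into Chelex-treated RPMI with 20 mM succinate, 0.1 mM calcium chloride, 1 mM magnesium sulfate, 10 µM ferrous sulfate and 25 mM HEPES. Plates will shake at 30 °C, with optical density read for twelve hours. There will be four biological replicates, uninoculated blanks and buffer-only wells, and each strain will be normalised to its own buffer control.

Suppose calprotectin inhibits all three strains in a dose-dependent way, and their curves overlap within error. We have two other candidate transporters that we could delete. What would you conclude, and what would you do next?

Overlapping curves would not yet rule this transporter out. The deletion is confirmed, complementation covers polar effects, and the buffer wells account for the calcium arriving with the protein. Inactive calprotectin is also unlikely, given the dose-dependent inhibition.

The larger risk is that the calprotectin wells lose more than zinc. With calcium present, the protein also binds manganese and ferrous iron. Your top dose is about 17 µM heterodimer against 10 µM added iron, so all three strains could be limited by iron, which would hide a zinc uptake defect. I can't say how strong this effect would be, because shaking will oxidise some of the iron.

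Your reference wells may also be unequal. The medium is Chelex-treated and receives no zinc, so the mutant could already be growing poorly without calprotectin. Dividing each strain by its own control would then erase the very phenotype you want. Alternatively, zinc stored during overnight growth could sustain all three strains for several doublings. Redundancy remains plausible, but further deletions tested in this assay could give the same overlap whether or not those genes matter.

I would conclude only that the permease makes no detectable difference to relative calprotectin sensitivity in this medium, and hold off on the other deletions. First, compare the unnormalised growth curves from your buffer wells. Then ask which metals the treatment removes that the recipe never puts back. Iron is at least replaced, but manganese is not, and calprotectin will capture what little remains. A zinc transporter cannot relieve manganese starvation, so all three strains could be held to the same poor growth. Simply leaving out the protein might not cure that in this medium.

I would repeat the calprotectin series with about 25 µM manganese chloride, the same iron and no added zinc. Each heterodimer binds one manganese, so that exceeds the roughly 17 µM capacity of your top dose while zinc stays scarce. Run a parallel series with 25 µM zinc added as well. A mutant that falls behind with manganese alone, and recovers with zinc or complementation, would support your assignment.

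This does not work equally well in every lab, so pilot it first to check that your strains tolerate the manganese and that it helps. Continued overlap would leave both iron limitation and redundancy open.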